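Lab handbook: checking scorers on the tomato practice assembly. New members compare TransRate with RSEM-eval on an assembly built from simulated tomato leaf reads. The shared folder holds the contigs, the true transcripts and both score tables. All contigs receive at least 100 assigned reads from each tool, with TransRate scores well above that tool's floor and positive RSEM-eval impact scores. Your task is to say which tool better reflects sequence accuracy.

1. Read the score summary first. When contigs compete for the same reads, a correct contig nested in a longer one may be left with none and be scored at the bottom. A cluster of these can flip the tool ranking, which calls for reporting it with and without them. Here every contig keeps its reads and none has a bottom score, so the ordinary comparison is right.

2. Find each contig's true transcript by reciprocal best alignment. Tally those without a partner separately, because a missing hit does not prove an error.

3. Divide correct bases by contig length to get P, and by transcript length to get R. Use F = 2PR/(P + R), since it penalizes both wrong and missing sequence.

4. Correlate each score with F across all matched contigs. Use Spearman's coefficient with average ranks for ties, because the scores have different scales.

5. Report the number of contigs, the two coefficients and their difference. Add a paired bootstrap interval, since a small lead may be sampling noise.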